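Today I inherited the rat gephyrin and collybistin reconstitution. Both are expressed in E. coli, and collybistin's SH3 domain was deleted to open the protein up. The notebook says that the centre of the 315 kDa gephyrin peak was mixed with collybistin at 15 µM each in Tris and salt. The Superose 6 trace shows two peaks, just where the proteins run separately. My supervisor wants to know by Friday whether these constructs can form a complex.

Traces like this arise when isolated gephyrin trimers meet collybistin without lipid. Deleting SH3 is insufficient, and any weak complex can separate during the run, so I cannot blame the constructs yet. I will recover gephyrin's higher oligomers, around 1.2 MDa, and test both pools with and without Folch brain lipids dissolved in 1% dodecyl maltoside, using proteins and lipid at about 17 µM each. Either higher oligomers or lipid should bring both proteins into the void, and the combination should work best. Each protein also gets a run alone with micelles.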